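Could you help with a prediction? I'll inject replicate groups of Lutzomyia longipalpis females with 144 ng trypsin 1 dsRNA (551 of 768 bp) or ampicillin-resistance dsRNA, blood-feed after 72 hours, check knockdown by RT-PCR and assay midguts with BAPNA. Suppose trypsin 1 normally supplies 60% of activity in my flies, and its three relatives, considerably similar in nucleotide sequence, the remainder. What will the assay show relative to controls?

If this experiment gave a misleading answer despite a clean control and convincing RT-PCR, the likeliest hidden step would be silencing of the other trypsins. Dicer cuts the 551 bp RNA into fragments of about 21 nucleotides, some of which might recognise related transcripts. Neither the ampicillin-resistance control nor a trypsin 1 PCR would reveal this, and BAPNA would report the combined loss, exaggerating the contribution of trypsin 1.

Efficient cross-silencing, however, needs nearly perfect matches over about 19 to 21 bases, which overall similarity does not guarantee. As a rough calculation with scattered differences, a given 21-base window matches perfectly about 0.06% of the time at 70% identity and 1% at 80%. Conserved motifs raise those odds, but synonymous differences interrupt even these, and an isolated match represents little of the small RNA pool. Substantial loss of the relatives would be expected mainly with long identical stretches, as in recent duplicates. The description does not establish those, so predominantly specific knockdown is the better expectation. Aligning the fragment against all three relatives would check this directly.

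A second possibility is that the transcript falls while previously made enzyme persists. That would matter if much of the trypsin 1 were stored before injection. Sand flies make most of their digestive trypsin after feeding, however, and the 72-hour interval allows silencing to be established beforehand, so this should contribute little during active digestion.

The assay should therefore show clearly reduced but substantial activity, roughly half that of controls sampled at the same time after feeding. With the relatives unchanged, an 80 to 90% loss of trypsin 1 enzyme leaves 46 to 52% of control activity, and complete loss leaves 40%. A result well below 40% would be the reason to measure the other three transcripts.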